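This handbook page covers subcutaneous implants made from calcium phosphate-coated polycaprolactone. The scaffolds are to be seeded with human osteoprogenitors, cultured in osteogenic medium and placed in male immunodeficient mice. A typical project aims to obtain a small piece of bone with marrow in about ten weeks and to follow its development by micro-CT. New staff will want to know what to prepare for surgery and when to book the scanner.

Mineral supplied before implantation does not ensure a lasting CT signal under mouse skin. GelMA mineralized in culture loses its signal there within weeks and forms no bone without added BMP-2. Cell-loaded, coated polycaprolactone also needs BMP-2 to form bone, and without it offers no early signal either.

1. Seed and culture the scaffolds as usual, but include BMP-2 in the surgical supplies, since the cells and coating will not produce bone alone.

2. Load each scaffold at implantation. Take the dose for a 65 µL gel, 22.5 µg BMP-2 in 40 µL fibrin glue, as your starting value. BMP-2 recruits and differentiates progenitors at a site that does not normally make bone.

3. Scan at baseline and at intervals through week 10, keeping the threshold fixed so that volumes are comparable.

4. Reserve the explants for histology, because CT signal alone does not establish bone.

5. Schedule surgery only once there is enough BMP-2 and fibrin glue for every scaffold intended to form bone.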